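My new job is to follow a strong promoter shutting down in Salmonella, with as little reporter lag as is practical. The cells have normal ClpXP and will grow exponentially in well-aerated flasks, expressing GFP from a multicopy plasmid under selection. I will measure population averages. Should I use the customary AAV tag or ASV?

The usual worry is oxygen for GFP maturation, but aerated flasks take care of that.

I am also choosing from other people's calibrations, which mislead when the new system differs in something they depend on. With these tags, moving to one chromosomal copy can let AAV erase the signal, probably because the smaller supply is destroyed before maturing. Labs report mixed results there, so I would start such a construct with ASV and check it.

But mine is strongly expressed GFP on a plasmid, the kind of reporter behind the published figures, and AAV is readily measurable in that setting. ASV would only add lag. I'll use AAV, maintain selection, and record background-subtracted fluorescence per unit of optical density as usual.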